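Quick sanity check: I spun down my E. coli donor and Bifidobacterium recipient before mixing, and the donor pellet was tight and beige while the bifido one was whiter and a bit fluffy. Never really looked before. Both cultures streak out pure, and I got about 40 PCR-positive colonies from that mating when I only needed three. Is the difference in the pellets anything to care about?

No, that's normal. E. coli usually packs into a tight beige pellet, while bifidobacteria are often whiter and looser because of their irregular shape, clumping and surface polysaccharide. With pure streaks and 40 PCR-positive colonies, there's nothing to fix.

Restreak your three on selection to clear any donor, freeze them and carry on. Soft pellets can slide, so pipette off the supernatant if you ever see that one slipping.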